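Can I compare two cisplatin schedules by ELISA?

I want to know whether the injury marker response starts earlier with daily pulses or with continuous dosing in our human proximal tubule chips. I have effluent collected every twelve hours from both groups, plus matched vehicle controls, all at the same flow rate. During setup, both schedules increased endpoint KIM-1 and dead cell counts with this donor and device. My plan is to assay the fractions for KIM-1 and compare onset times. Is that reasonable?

Go ahead with the KIM-1 time course as planned. The marker becomes misleading when someone clears an untested compound because its trace is flat while a control such as polymyxin B responds. Some compounds kill cells without increasing KIM-1 shedding, so that kind of claim needs direct viability measurements and proof of delivery. You have already seen both of your cisplatin schedules raise the marker and kill cells in this very system, which settles that concern.

Define onset before reading the plates, for example as the first of two consecutive fractions above a threshold based on vehicle variability. Spread the groups evenly across ELISA plates, and dilute samples that exceed the standard curve. Multiply concentration by flow rate to obtain release per hour, then assign an onset time to each chip and compare schedules with chips as your replicates.

Describe the outcome as the onset of increased KIM-1 release. Your collections resolve it to about twelve hours, so avoid interpreting smaller differences. The samples you already have are enough for this question.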